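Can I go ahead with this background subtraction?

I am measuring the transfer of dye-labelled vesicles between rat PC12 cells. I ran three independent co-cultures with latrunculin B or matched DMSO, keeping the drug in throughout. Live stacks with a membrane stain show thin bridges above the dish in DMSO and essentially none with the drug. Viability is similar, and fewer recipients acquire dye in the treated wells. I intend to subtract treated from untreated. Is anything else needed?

Data like these arise because recipients gain dye by several routes, including nanotubes and uptake of material from the medium. A treatment that removes the tubes leaves an estimate of what arrives by the other routes.

That reasoning fails when the drug leaves tubes standing or induces more. This happens in Dictyostelium, where 10 µM latrunculin B increases them about 25-fold and the appropriate control is 50 µM cytochalasin D. Your cells, however, are mammalian, where latrunculin often suppresses nanotubes, and your live images show that it has done so. Keep your control and proceed as planned.

1. Set the threshold for a dye-positive recipient using recipients cultured without donors, and apply it to all wells.
2. Confirm that cell density, donor-to-recipient ratio and co-culture time were comparable between conditions.
3. Document suppression from your existing stacks. Count thin connections lying at least partly above the substrate, and report both 100 × tubes / total cells and 100 × connected cells / total cells. If you find no tubes among N treated cells, the approximate 95% upper bound is 300/N per 100 cells, assuming independence.
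4. Calculate transfer in each condition as 100 × positive recipients / all recipients.
5. Subtract the latrunculin value from the DMSO value within each independent co-culture.
6. Report the three differences in percentage points, with their mean and spread. The co-cultures are your replicates, however many cells you scored.

Describe the result as latrunculin-sensitive transfer, because actin disruption can also reduce uptake and cell movement. If you want to state that the vesicles travel through nanotubes, add time-lapse recordings of them moving along a bridge and entering a recipient. Nothing you describe calls for repeating the experiment with a different inhibitor.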